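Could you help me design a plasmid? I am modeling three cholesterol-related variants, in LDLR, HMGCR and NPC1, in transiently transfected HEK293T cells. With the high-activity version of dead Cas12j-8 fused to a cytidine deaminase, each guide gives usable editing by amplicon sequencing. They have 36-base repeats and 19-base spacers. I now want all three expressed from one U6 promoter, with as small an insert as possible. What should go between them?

Engineered Cas12j-8 base editors can edit three sites in these cells about as well from an ordinary repeat-spacer array as from single guides, despite having a dead RuvC site. Because Cas12j requires that site to process RNA in vitro, adding tRNAs seems logical, but two would cost you about 140 bases that you probably do not need.

Put one direct repeat before each validated spacer, join the three units, and finish with the terminator. Omit the 3′ HDV ribozyme too, as editing reportedly survives without it. Including initiation and termination, you need about 3 × 55 + 7 = 172 bases, plus cloning ends.

Support for this design is limited and its mechanism is unknown, so test it against each guide alone and a three-plasmid mixture. Use equal editor and total guide DNA throughout, and divide array editing by control editing at each target base. Keep the array if it matches the mixture within replicate scatter. If both are low, suspect guide dose or competition for editor. If only the array is low, try reordering, a terminal repeat or a ribozyme before internal tRNAs.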